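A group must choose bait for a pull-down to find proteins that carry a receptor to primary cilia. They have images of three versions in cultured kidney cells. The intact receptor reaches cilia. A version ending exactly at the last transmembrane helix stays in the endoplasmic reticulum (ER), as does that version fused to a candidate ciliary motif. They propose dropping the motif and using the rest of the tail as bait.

**1. Do the images justify that choice of bait?**

They do not. A cut at the helix boundary often deletes the lysine or arginine that helps hold the helix in place. The resulting retention can hide an active motif, so the group might discard the very binding site they need.

**2. What should they do before choosing?**

They should inspect the junction and, if a basic residue was lost, restore it in both short constructs. Comparing these with the original pair tests the residue and motif separately and together. A neutral substitute checks whether extra length explains any effect. For each, they should divide background-subtracted ciliary signal by whole-cell signal and compare with intact, untargeted and ER-resident controls.

**3. How would the outcome guide the pull-down?**

If ER exit needs both additions, the motif should stay in the bait, although calling it a ciliary signal requires enrichment above the untargeted control. If retention persists, they should restore larger tail elements individually. Either outcome is plausible, since support for this junction effect comes from just one receptor.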